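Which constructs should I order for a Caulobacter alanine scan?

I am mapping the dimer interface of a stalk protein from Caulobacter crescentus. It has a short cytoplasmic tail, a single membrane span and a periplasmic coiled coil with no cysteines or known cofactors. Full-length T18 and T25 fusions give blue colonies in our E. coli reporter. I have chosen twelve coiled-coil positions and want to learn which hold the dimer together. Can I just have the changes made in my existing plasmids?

Order the scan in constructs that contain only the periplasmic region, and let them be expressed in the cytoplasm. Your existing plasmids have the right topology, but they could give twelve blue mutants even if several dimerize poorly. Crowding in the membrane may saturate the reporter, or host proteins may bridge the fusions. Neither cause is proven.

Begin the insert where the helix leaves the membrane on the periplasmic side, and continue to the C-terminus. Don't trim the first turns of the coiled coil, which may form the contact. Put T18 or T25 where the anchor used to be, without a signal peptide, and make each alanine change in both.

Once the shortened wild type is clearly bluer than empty vectors, spot the mutants beside it. A pale mutant with normal protein on an immunoblot is a candidate, even if its full-length counterpart stays blue.

Experience with this trick is narrow, so check some pale and some blue mutants by crosslinking the intact protein in cells. Crosslinking is also your fallback if the shortened wild type is negative.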